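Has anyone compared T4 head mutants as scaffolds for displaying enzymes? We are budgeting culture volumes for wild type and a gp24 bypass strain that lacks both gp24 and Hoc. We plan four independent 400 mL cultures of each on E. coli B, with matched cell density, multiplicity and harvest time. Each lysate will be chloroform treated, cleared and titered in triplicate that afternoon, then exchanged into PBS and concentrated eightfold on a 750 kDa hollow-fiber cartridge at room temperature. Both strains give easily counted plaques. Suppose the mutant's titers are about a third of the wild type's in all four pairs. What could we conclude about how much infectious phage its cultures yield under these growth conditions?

The first thing to settle is where your number comes from. You titer the cleared lysates on the afternoon of harvest, before buffer exchange and concentration. An altered capsid might respond differently to osmotic changes, shear or the hollow-fiber membrane, but losses there cannot affect a measurement already taken. Same-day titering also leaves little time for storage decay.

Chloroform and clearing do come before the count. T4 has no lipid envelope, however, and losing gp24 and Hoc gives no particular reason to expect chloroform sensitivity. Altered surface properties could change clumping or sticking to debris, but nothing you describe suggests a large loss in ordinary broth, and phage discarded with the pellet would be unavailable for your scaffolds anyway.

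Could the assay undercount the mutant? Tiny plaques would raise that concern, but both strains are easily counted. The mutant might make more particles that fail to start a plaque, which would matter if you were asking about total capsids. You are asking about infectious phage, and plaque-forming units on the same host are the appropriate working measure.

Chance is also an unattractive explanation. The triplicates only tighten each measurement, but the four independent pairs provide real replication, and a consistent threefold gap is well beyond ordinary plating scatter. Different adsorption or lysis timing could contribute, though these would be explanations for the yield at your chosen harvest time. The comparison cannot identify a smaller burst size or assign the effect to either missing protein.

Given that result, I would conclude that the mutant cultures yield about one third as much infectious phage per milliliter of cleared lysate under these conditions. Budget roughly three times the volume, or three 400 mL mutant cultures for each wild-type culture, to bring equal infectious phage to the cartridge, using the spread of the four paired ratios to set your margin. I would be quite confident in that reading, with the exact factor less certain than the direction.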